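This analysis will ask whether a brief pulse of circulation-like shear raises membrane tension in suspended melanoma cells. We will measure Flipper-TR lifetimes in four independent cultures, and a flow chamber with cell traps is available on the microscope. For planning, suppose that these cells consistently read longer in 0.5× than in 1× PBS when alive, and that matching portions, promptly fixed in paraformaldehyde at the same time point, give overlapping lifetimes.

Brief responses can fade before cells reach the objective. In that circumstance, the first option is often to stain live, fix within about a minute and compare with identically fixed controls, which captures the compression response of suspended MCF-7 cells. That choice depends on an osmotic pair separating in the same direction live and fixed.

Under our planning assumption, the melanoma pair separates only while alive. Fixed samples would miss even the positive control, so an unchanged fixed lifetime after shear would tell us nothing. The analysis will therefore follow the usual live procedure.

1. We will stain each culture with 1 µM Flipper-TR for 40 minutes at 37 °C and load the cells into the traps.
2. We will record baseline images at the cell equator, keeping temperature and acquisition settings constant across groups.
3. We will apply the pulse on the microscope and image as soon as possible, then at one minute and ten minutes after that. Each image will carry its actual delay from the pulse.
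4. We will image trapped, unsheared cells on the same schedule, and run a live osmotic pair in every session as a positive control.
5. We will select membrane pixels, fit a double-exponential decay and retain the lifetime component carrying most photons. Rules for excluding blurred or dim images will be set beforehand.
6. We will subtract each cell's baseline, average the changes within each culture and subtract the corresponding change in unsheared cells. The four cultures will be the replicates.
7. We will report lifetime differences with confidence intervals. The osmotic pair establishes direction and does not calibrate absolute tension.

A rise beyond that of unsheared cells will count as support for increased tension. A flat result with a working positive control will mean no detectable response at the times imaged. All shear measurements will be made on living cells.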